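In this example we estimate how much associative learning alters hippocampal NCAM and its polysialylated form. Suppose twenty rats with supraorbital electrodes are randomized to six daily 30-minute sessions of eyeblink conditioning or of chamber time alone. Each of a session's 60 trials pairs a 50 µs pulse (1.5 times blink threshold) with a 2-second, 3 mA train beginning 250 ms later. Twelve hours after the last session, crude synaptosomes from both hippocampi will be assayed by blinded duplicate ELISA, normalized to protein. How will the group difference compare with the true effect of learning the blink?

Imagine that your duplicates agree, protein recovery matches and the groups separate clearly, yet the estimate of learning proves wrong. The assay treats both groups alike, so we have to work back to the chamber. One group learned a blink while receiving 360 strong trains beside the eye, and the other received no stimulation. None of your checks separates those experiences.

Could the stimulation matter enough? It would need to shift NCAM or its polysialylation by an appreciable fraction of what learning does. Two seconds at 3 mA is far more than is needed to elicit a blink, and it totals twelve minutes of inescapable aversive stimulation over six days. Repeated stress and glucocorticoids alter both hippocampal markers, plausibly as much as learning does or more. Waiting twelve hours lets the acute hormone surge subside, but changes in synaptic proteins can persist well beyond that.

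The stimulated rats will probably also learn to fear the chamber. Contextual fear engages the hippocampus and these same adhesion molecules, so even a change caused by memory formation need not belong to the blink. Your chamber controls have no reason to acquire that fear.

The group difference will therefore combine blink learning with stimulation, stress and contextual fear. Overstatement is the likelier error if polysialylated NCAM rises, since repeated stress can raise it too. However, stress can lower total NCAM, masking or reversing a learning-related increase, so the size and direction of the bias need measuring for each marker. Add an explicitly unpaired group receiving identical pulses and trains in the same chamber, and use the shortest, mildest train that supports conditioning. Paired minus unpaired is your best estimate of the associative effect, while unpaired minus chamber-only shows what the procedure itself contributes.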